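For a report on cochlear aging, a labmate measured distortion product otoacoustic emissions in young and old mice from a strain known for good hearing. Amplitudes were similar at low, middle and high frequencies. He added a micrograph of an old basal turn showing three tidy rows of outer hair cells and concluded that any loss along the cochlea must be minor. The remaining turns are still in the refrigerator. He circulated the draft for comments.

The conclusion reaches beyond both pieces of evidence. The micrograph speaks only for the base, and strains that hear well can lose cells from the apex first. The emissions cannot fill that gap, since low- and mid-frequency responses may look youthful where only about a quarter to a half of the cells remain. Those proportions rest on narrow evidence and cannot be used to convert his amplitudes into counts.

He should mount the remaining turns from both ages and stain them with phalloidin and a myosin VI antibody. At every place he intends to describe, he should note the distance from the apex and score inner and outer hair cells separately along 100 micrometers, taking extra fields wherever gaps cluster. Dividing old density by the young mean at the same place and multiplying by 100 gives percent survival.

The report should show survival beside amplitude change for each frequency. A mismatch calls for checking the map and nearby fields, but normal emissions are no reason to discard a low count. Until then, even "preserved apical outer hair cell function" implies too much.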